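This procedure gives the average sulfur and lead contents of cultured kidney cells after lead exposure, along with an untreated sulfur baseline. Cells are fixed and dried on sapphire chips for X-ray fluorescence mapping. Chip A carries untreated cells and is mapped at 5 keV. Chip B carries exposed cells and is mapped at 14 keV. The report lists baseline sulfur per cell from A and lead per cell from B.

1. Confirm which cells receive each energy. High energy should come first when one cell gets both scans, because 5 keV exposure can shrink dried cells and falsify an overlay. Here, the cells measured for lead never receive 5 keV.
2. Start at whichever energy is already set, since scanning one chip cannot deform the other.
3. Fit, calibrate and sum each cell's signal as usual, because no outline passes between maps.
4. If you later add same-cell overlays, first scan a spare twice, as evidence for shrinkage differs from lab to lab.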